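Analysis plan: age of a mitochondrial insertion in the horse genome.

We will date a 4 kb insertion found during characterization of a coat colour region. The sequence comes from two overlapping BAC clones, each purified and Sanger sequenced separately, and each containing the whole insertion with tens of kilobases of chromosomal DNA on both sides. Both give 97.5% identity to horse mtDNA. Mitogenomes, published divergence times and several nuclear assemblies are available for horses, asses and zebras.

The sequence will be used as it stands. An insertion taken from a whole-genome assembly would first need its identity compared across independent assemblies, because mitochondrial reads may replace its bases and make it look far too young. Here, each sequence was read from one isolated chromosomal fragment, with no pool of mitochondrial reads contributing to the consensus. We therefore proceed directly to dating.

1. We will align the insertion with the equid mitogenomes, keeping alignments longer than 150 bp and excluding the control region.

2. We will reconstruct the ancestral mitogenome of living equids and take its age, T, from the published dates.

3. Among positions that differ between that ancestor and modern horse mtDNA, we will calculate the proportion f at which the insertion matches the horse. The estimated age is (1 − f) × T.

4. We will inspect the locus in several ass and zebra genomes. Sharing would place the insertion before their split from horses, whereas cleanly joined flanks would suggest a later origin.

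5. We will report an age range, checked against that bracket and the insertion's position in a mitochondrial tree.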